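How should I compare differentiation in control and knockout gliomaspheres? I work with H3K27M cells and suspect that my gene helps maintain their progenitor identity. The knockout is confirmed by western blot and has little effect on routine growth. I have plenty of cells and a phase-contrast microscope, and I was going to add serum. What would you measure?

Most people score attachment after a week or two, but by then both genotypes have usually lost their spheres and can look much alike. The sharper difference may follow two to three weeks of die-off, when controls grow new floating spheres and knockouts fail to. Measure that regrowth at weeks four to five.

Use cells with no serum history. Dissociate them and seed a million per uncoated T25, because very few will resist differentiation. The medium is DMEM/F-12 containing 10% FBS, with B27 and growth factors left out. Try exchanging half of it twice weekly, always returning whatever floats, and avoid passaging.

Average the sphere counts from ten random fields, divide by the area of one field, and multiply by 25 cm², using matching units. Do this in three independent experiments.

When you examine markers, keep the spheres apart from the monolayer. Attached control cells can switch your gene off, so aspirating the medium and lysing what remains can erase the difference.

The evidence covers few lines, and some never regrow spheres. Pilot your controls to check yours and choose the counting day.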